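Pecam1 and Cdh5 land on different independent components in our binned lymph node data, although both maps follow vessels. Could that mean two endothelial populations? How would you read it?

Possibly, but my first reading is that ICA has split one endothelial signal. Both genes are expressed in blood and lymphatic endothelium, and with sparse bins or too many components, ICA readily gives individual genes their own component. Cell-sized bins can hold too few transcripts for a lineage's markers to vary together.

Check the loadings. If each component is essentially one gene, and the raw molecules intermingle along the same vessels, the split is probably technical, especially if many other components are single genes too. Try two and four times the bin width or smooth the counts, then request fewer components if needed, and see whether they merge.

Real populations should bring supporting markers, such as Prox1, Lyve1 and Flt4 for lymphatics, Glycam1 and Chst4 for high endothelial venules, or Flt1 and Cd34 for blood vessels generally. I would believe two populations if such sets occupy different vessels across sections and stay separate at coarser binning.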